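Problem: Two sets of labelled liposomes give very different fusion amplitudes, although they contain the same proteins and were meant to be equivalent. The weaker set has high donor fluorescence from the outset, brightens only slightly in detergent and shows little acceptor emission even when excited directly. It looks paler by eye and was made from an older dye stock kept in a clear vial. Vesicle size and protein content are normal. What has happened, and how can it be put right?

The acceptor dye has most likely photobleached in the clear vial. With little working acceptor, the donor starts almost unquenched, so neither fusion nor detergent can brighten it much. The pale colour and weak directly excited emission agree, and the liposomes may well be fusing normally.

To confirm, compare the absorbance spectra of the old and a fresh stock at the same nominal concentration (rhodamine peaks near 560 to 570 nm). If they match, too little acceptor was added to that batch.

Remake the liposomes with fresh dye, ideally both sets together, since normalising cannot restore the lost range. Store stocks in amber glass with PTFE-lined caps, under argon at −20 °C, and check that new batches brighten by a similar factor in detergent before comparing fusion.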